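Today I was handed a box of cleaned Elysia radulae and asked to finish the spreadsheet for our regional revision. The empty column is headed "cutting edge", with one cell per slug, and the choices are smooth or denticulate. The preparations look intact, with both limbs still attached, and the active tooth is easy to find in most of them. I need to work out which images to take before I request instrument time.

One cell per slug tempts me to photograph one tooth, but teeth within a radula can disagree. A smooth active tooth could leave me unaware of denticles far down the descending limb. I will therefore request enough scanning electron microscope time for every exposed, fully formed edge in both limbs, scoring each by position and marking unreadable ones unscorable. The sheet needs counts per limb and a "mixed" option. Nobody knows how often I will need that option. If I do, that is a finding, and this column cannot separate species by itself.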